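"The cells must need to touch" is the tempting conclusion when labelled lipid fails to pass between cultures separated by a fine-pored membrane. However, unfiltered, cell-free medium from the donors can deliver it. Possibly the membrane holds back large lipid carriers.

Similarly, an insect species can seem to have lost the lipid in a gland when the gland's wall merely excludes the stain. Its relatives stain well, and so does this gland once punctured. Both negatives depend on something having to cross a partition.

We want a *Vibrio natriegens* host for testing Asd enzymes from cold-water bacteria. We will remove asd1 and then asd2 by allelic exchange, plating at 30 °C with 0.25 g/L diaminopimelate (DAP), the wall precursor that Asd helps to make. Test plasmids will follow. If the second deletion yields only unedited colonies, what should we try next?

Ask what has to travel inward. Wherever passage is restricted, an ample outside supply can behave like none at all.

| Part | Cultures | Gland | Deletion |
|---|---|---|---|
| Traveller | Lipid | Stain | DAP |
| Obstacle | Membrane, possibly | Wall | Envelope, possibly |
| Misreading | Contact is required | Lipid is absent | Editing failed |

Correctly edited cells may be dying unseen. Unlike a fixed gland, they cannot be punctured, so the obstacle has to be bypassed.

**What to try:** Added DAP appears not to rescue *V. natriegens*, although its uptake has not been measured. Switching to CRISPR or enriching the medium is unlikely to help. Introduce constitutive asd1 on a curable helper lacking the deletion's homology arms, and only then delete asd2, selecting for both plasmids. Edit an empty-vector strain on DAP alongside. Deletions arising only with the helper would point to failed rescue. Confirm them by PCR from outside the arms, and add each test plasmid before curing the helper.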